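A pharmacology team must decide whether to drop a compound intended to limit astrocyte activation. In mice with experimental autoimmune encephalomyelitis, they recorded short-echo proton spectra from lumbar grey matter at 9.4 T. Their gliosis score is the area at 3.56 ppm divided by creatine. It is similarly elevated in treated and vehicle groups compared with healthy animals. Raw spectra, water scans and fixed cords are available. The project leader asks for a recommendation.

**1. The score comes from lumbar grey matter. Why does that affect the decision?**

Glycine is abundant there and appears to account for most of this peak. The score borrows a brain convention that treats the area as myo-inositol, yet its elevation here is probably glycine, with a possible myo-inositol contribution. A compound could therefore reduce astrocyte activation while leaving the score high.

**2. What can be recovered from the spectra?**

The team can estimate the components using a sequence-matched basis containing glycine and myo-inositol, fitted up to 4.2 ppm. They should exclude water linewidths above roughly 28 Hz, check creatine against water, and count estimates with Cramér-Rao bounds no greater than about 15% in each arm. If few myo-inositol estimates qualify, the drug's effect on it is unknown. Persistently high glycine would point to continuing changes in amino acid metabolism.

**3. Should the compound be dropped?**

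This score does not justify dropping it, nor does it show that the compound works. The team should stain the fixed cords for astrocytes and microglia and judge the intended effect from those sections.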